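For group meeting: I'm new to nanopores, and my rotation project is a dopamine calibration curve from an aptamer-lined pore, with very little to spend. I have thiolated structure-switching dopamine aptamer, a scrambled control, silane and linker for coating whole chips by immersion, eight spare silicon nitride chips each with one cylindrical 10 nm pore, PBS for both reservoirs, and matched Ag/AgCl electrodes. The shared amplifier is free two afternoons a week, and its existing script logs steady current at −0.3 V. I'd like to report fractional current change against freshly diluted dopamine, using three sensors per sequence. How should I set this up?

A bare 10 nm pore in PBS should pass roughly a nanoampere at −0.3 V, depending on membrane thickness, so we should have measurable current even after coating. A cylinder between identical solutions will barely rectify, but does that matter? We only need its conductance to change, and the existing script measures that. PBS screens charge within about a nanometre, yet the aptamers extend several nanometres into the opening, so their rearrangement could plausibly alter the current. We can't confidently predict the size or sign.

Immersion also puts aptamer on the chip faces, which could soak up dopamine. That might distort very dilute points in tiny volumes, but full solution exchanges should replenish the loss. Matched electrodes in equal chloride should have offsets far below 300 mV, so we needn't buy anything there.

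Our likelier risk is mistaking drift for binding. Dopamine oxidizes in PBS and can leave deposits, and a slowly narrowing pore would produce a convincing curve as we step up the concentration. Fresh dilutions limit that, while the scrambled pores should reveal nonspecific effects. Still, individual pores drift differently, so we want each sensor to show that its response reverses.

Let's go ahead with three chips per sequence and keep two spare. We'll record bare current, apply silane, linker and reduced thiolated DNA, then rinse and let the PBS baseline settle. Running one aptamer chip and one scrambled chip each afternoon, we'll step tenfold from 1 nM to 10 µM, diluting just before use and averaging the last minute of each plateau. Our one addition is to bracket each series with PBS-only exchanges, showing the handling artifact beforehand and recovery afterwards. We'll plot (I − I₀)/I₀ for every chip, and call it a calibration where the response is reversible and exceeds both the blanks and the scrambled controls.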